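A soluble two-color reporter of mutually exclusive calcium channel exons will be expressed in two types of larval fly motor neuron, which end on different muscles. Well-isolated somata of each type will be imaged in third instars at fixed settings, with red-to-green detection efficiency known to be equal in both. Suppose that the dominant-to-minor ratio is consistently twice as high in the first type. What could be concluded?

Model answer: A local reading is being used to characterize a whole cell, which can mislead when a signal differs from place to place. With these reporters, terminals favor the dominant exon more strongly than somata do, for reasons unknown. Reading one type at its terminals and the other at its somata could thus create a difference.

That error requires the groups to be sampled in different compartments. Here every value comes from a soma, so the muscles on which the axons end are irrelevant. Equal detection efficiency also means that the color factor cancels between types.

The ordinary reading stands. Provided that it holds with animals as replicates, conclude that the first type's somatic reporter output is twice as biased toward the dominant exon. This like-for-like comparison needs no terminal measurements or compartment correction.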